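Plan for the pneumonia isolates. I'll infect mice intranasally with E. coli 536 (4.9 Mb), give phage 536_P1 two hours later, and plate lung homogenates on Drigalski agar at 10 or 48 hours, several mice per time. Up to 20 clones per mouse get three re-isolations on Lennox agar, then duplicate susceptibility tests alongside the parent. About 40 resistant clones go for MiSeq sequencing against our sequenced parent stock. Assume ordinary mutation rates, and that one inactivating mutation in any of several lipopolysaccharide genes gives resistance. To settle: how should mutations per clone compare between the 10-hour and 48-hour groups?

Expect essentially the same count in both groups: usually one mutation per clone, in a lipopolysaccharide gene, with an occasional clone carrying an unrelated extra change.

Selection for resistance guarantees one mutation whenever the clone is collected. Since one inactivating change is sufficient, longer exposure to phage does not require a second.

The 48-hour clones have had longer to collect passenger mutations, but the effect is small. At roughly 2 × 10⁻¹⁰ mutations per base per generation, a 4.9 Mb genome gains about 0.001 mutations per generation. Even with doubling every 30 to 60 minutes in the lung, the extra 38 hours allow only about 40 to 80 generations, or roughly 0.04 to 0.08 additional mutations per clone. With about 20 clones per group, that is one or two extra mutations across the entire late group, which cannot be distinguished from chance.

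The three re-isolations add roughly 75 generations, or a little under 0.1 mutations per clone, and both groups receive this equally. Differences already fixed in the parent stock drop out because that stock is the reference.

The working prediction is therefore a mean of roughly 1.1 to 1.2 mutations per clone at either time, with a median of one. The affected gene and the exact lesion may vary between mice, while clones from one mouse may be siblings sharing the same change.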